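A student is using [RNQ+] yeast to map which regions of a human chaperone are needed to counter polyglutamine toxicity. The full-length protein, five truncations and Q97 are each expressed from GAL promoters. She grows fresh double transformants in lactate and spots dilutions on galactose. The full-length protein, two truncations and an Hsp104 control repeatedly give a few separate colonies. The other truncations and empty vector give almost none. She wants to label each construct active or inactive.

**1. Do these plates show that every construct is inactive?**

No. Q97 aggregates within hours, and a chaperone induced at the same moment may act too late for most cells. Even Hsp104 looks poor here. She should count the colonies across independent transformants, because a recurring excess over empty vector suggests activity.

**2. How should she obtain a readable map?**

She should split each lactate culture and grow one portion overnight in selective 2% galactose. She then equalizes densities and spots tenfold dilutions of both portions on selective galactose and glucose. Active constructs should give even growth after preinduction, beyond that of identically treated vector. Glucose spots may be unequal because some cells die during induction. The benefit is not established for this chaperone, so she should first find a duration at which Hsp104 grows uniformly and vector remains inhibited.

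**3. What would an active truncation prove?**

After retransformation and a check of Q97 expression, it would show that the deleted region is dispensable for suppression in this assay. Rescue may reflect gradual loss of Rnq1 seeds, so she should compare soluble and pelleted Rnq1 before proposing a mechanism.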